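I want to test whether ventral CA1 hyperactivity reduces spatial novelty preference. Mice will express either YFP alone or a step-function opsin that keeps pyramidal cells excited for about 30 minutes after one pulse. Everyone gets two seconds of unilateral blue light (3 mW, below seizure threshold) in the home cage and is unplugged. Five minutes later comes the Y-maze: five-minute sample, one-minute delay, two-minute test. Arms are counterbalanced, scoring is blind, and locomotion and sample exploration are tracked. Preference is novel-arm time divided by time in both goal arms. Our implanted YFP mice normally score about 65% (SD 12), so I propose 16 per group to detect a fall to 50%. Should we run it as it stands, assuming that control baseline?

The excitation must first outlast the task. The wait, sample, delay and test total 5 + 5 + 1 + 2 = 13 minutes, comfortably within the opsin's 30 minutes. Both encoding and retrieval are covered, which suits a question about novelty preference overall.

The light could matter if it altered control behaviour. However, 3 mW for two seconds delivers only 6 mJ, and the slight local warming should dissipate within seconds, long before the maze. The pulse is below seizure threshold, and any visible flash occurs in the home cage, where it cannot mark an arm. Handling and unplugging are identical in both groups, and no tether remains to hinder exploration.

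Unilateral treatment would be a concern for silencing, because the other hippocampus might compensate. Here it adds abnormal activity that reaches downstream targets even if the other side is normal. Ventral CA1 excitation could also alter movement or willingness to explore, but the preference ratio allows for total goal-arm time, and the tracked locomotion and sample exploration would expose such a change.

That leaves the baseline and sample size. The 65% figure comes from the laboratory's own implanted YFP mice, so it already reflects surgery, viral expression and the implant. A fall to 50% is 15/12 = 1.25 standard deviations. With 16 per group and similar variability in each, the standard error of the difference is 12 × √(2/16), or about 4.2 points, giving roughly 93% power at a two-sided 5% threshold. Even if the opsin group's standard deviation rose to 16, power would remain a little above 80%. The baseline serves only for planning, since the actual comparison is against concurrent YFP controls.

The assumed baseline is therefore reasonable, and the experiment should be run as it stands with 16 mice per group.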